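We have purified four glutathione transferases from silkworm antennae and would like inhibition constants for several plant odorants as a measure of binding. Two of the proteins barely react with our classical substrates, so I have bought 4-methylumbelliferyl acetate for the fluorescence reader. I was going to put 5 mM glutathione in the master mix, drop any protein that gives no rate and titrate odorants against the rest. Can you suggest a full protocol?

Leave glutathione (GSH) out of the master mix and make it a variable. Fungal class A transferases can cleave this ester unaided, and GSH makes some faster and others undetectable, so your design could discard usable proteins. The evidence comes from very few fungi, and your insect enzymes may require GSH. The first plate will tell you.

1. Make 200 µL reactions with 2 µM protein and 200 µM ester in 30 mM Tris-HCl, pH 8.0. Test each protein with no GSH and with 5 mM. Prepare enzyme-free blanks for both, because GSH raises background cleavage.

2. Collect readings once a minute for an hour, using 355 nm excitation and 460 nm emission. Turnover like that of the fungal enzymes would yield only about 3–30 µM product without GSH, so resist diluting the protein.

3. Judge each condition against its own blank. A clearly higher initial slope in either one qualifies the enzyme. This decision matters most, since a protein that works only without GSH may be well suited to binding measurements.

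4. Assay a mock purification for host esterase, and verify that more product forms than there is enzyme. If GSH appears to suppress activity, titrate it to see whether the higher blank is merely obscuring a weak rate.

5. Fit kcat and Km over 10–800 µM ester in both conditions. GSH can raise both, concealing its effect at a single concentration.

6. For proteins active without GSH, omit it and vary ester (S) up to 500 µM and odorant (I) up to 10 mM, as solubility permits. Obtain Ki by comparing the competitive fit, v = Vmax·S/[Km(1 + I/Ki) + S], with the noncompetitive fit, v = Vmax·S/[(1 + I/Ki)(Km + S)]. Check whether aromatic odorants dim product standards.

7. If GSH does not compete with the ester, you may be probing another site. Try displacement of 8-anilino-1-naphthalenesulfonate with 3 µM protein (excitation 385 nm, emission 475 nm), first confirming that GSH displaces the dye. Some proteins will suit neither probe.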